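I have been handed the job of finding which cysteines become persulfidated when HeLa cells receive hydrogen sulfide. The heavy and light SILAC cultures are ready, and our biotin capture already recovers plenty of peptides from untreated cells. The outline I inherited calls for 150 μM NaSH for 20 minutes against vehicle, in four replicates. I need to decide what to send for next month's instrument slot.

I should first establish that this pulse does anything measurable. Sulfide cannot directly modify reduced thiols, and brief exposure can leave nearly every site unchanged where polysulfide or hours of GYY4137 raises most. Our long peptide list only reflects baseline. Labs' results are mixed, though. Sulfide salts can raise total persulfidation in some cells over 1 to 24 hours, and the reason for the difference is untested. I will pilot vehicle, NaSH, and Na₂S₄ (200 μM, 30 minutes) in our assay. If only Na₂S₄ shifts the ratios, I will explore sulfide doses and durations. If neither does, I will troubleshoot.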